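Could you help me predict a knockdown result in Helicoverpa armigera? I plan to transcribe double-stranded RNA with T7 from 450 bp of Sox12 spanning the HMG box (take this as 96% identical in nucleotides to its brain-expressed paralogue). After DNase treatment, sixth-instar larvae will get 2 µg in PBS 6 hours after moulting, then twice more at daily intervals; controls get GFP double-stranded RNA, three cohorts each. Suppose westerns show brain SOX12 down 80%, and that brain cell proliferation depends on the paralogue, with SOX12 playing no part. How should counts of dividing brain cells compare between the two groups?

Expect fewer dividing brain cells in the Sox12 double-stranded RNA group than in the GFP controls, even though SOX12 plays no part in proliferation. This construct will very probably silence the paralogue too.

Dicer cuts long double-stranded RNA into pieces of about 21 nucleotides, each of which can direct cleavage of any transcript it matches. At 96% identity, your 450 bp contains only about 18 mismatches to the paralogue. If these are scattered randomly, roughly 40% of the possible 21-nucleotide pieces will match it perfectly, and many others will have a single mismatch that may be tolerated. That is ample for silencing. RNA interference can be inefficient in moths, but the 80% fall in SOX12 shows that your dosing works in the brain, where the paralogue is also expressed.

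The size of the drop in cell division will depend on how quickly the paralogue's protein turns over and how much of it the cells need, so it can't be calculated from the SOX12 western. The danger is that the result would look convincing, with less SOX12 and less proliferation in all three cohorts, and you would credit the wrong gene. The GFP control accounts for injection and general responses to double-stranded RNA, but it cannot reveal silencing caused by shared sequence.

I would redesign the RNA against a divergent region outside the HMG box, such as an untranslated region, checking that it shares no stretch of about 19 nucleotides or more with other Sox transcripts. Use two non-overlapping constructs separately, and measure the paralogue by qPCR with specific primers outside the targeted region. Under your assumptions, a specific construct should lower SOX12 while leaving both the paralogue and the counts of dividing cells at control levels.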